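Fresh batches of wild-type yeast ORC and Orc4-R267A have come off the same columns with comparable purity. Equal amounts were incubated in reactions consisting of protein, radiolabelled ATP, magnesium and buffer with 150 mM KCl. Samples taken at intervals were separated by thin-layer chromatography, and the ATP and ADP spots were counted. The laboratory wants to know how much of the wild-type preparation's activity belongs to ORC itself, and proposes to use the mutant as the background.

The ADP formed at each time equals the starting ATP multiplied by ADP counts/(ADP counts + ATP counts). While little substrate has been used, this amount rises linearly, and its slope is the rate.

Three sources contribute to the wild-type slope: ORC, contaminating enzymes and spontaneous breakdown. Removing the Orc4 arginine finger eliminates the first, leaving the other two. With comparable contamination, it follows that ORC's rate = wild-type slope − mutant slope.

Would the mutation introduce another term? It can when a readout depends on origin occupancy. At this salt concentration with abundant competitor, R267A lacks ATP-stimulated origin binding in gel shifts, so binding studies call for wild type with ATPγS. These reactions, however, contain no DNA. There is no occupancy to differ between the samples, and the only property required of the mutant is its inability to hydrolyse ATP.

The proposed subtraction is therefore appropriate. Fit both initial slopes, take their difference, and divide by the molar amount of ORC to obtain turnover per complex. Report it as the rate in the absence of DNA.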